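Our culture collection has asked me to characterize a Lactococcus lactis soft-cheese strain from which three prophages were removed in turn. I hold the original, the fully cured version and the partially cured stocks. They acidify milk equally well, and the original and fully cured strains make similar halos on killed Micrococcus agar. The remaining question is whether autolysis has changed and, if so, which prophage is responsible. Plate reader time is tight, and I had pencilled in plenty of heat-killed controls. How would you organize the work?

Spend your reader time first on the original and fully cured strains at two temperatures, with and without detergent. Above all, protect the comparison in plain buffer at 37 °C. Lactococci often lyse only weakly in buffer at 30 °C, and forcing the pace with Triton X-100 can remove differences that depend on the membrane. Matching halos leave such differences possible.

1. Start a minimum of three independent cultures for each strain, and harvest when OD600 is around 0.6.
2. Spin for 15 minutes at 5,000 × g and 4 °C. Give the pellets one wash with 50 mM potassium phosphate, pH 7.0, then take them up in the same buffer at around 0.7.
3. Load one plate for 37 °C and another for 30 °C. On both, put every suspension into wells with 0.05% Triton X-100 and wells without it. If something must go, cut the heat-killed controls first and keep the two warm conditions.
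4. Measure OD600 at the start and every 15 minutes afterwards. Let the run continue if the suspensions have hardly cleared, since two flat curves cannot establish that the strains are alike.
5. Convert blank-corrected values to percentage lysis with 100 × (1 − OD at time t/OD at time zero).
6. For each condition separately, ask whether the strain gap stands out from the spread among cultures. Confirm it with new cultures on another day.
7. Run the partially cured stocks in the condition that distinguished the strains. Identify which prophage's absence tracks the change, then put it back, because curing can introduce unrelated mutations.

Either strain could be the faster one. Given your equal halos, separation only without Triton would suggest a membrane-related change, whereas separation that remains with Triton would favour altered walls or hydrolases. The membrane explanation is still a hypothesis, and the evidence comes from a single strain family. Check any difference in cheese before describing it as a ripening trait.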